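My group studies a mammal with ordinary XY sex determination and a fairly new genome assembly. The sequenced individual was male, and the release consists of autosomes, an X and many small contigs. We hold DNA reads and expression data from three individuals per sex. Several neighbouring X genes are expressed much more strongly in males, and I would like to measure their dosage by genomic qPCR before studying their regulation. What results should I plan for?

When a male is sequenced, his Y reads enter the assembly whether or not a Y is named in the release. They can end up as loose contigs or as megabase blocks inside the X or an autosome. Your genes might therefore be absent from females, and neither their coordinates nor another species' pseudoautosomal boundary can settle that.

Start with your DNA reads. Express each individual's coverage relative to its autosomes, and do not filter out positions lacking reads. Compute S = 1 − (female mean / male mean) window by window across the genome, because the X overall can look normal.

Near −1, the locus is X-specific, and females should reach threshold one cycle sooner after normalisation. Near 0, expect matching Cts. Above about 0.7, meaning females have under 30% of male coverage, plan for a Y locus with no specific female amplification. Find Sry by homology to see how known Y scores, as a fair share falls short of 0.7.

Check that the pattern holds in every individual, then confirm it by male-specific PCR with primers that avoid any similar X copy. Take confirmed genes out of your X expression analysis.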